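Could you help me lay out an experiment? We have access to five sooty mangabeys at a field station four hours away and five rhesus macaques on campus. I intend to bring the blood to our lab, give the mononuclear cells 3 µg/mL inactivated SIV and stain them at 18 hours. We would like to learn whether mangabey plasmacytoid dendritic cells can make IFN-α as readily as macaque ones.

Build the day around adding 10 µg/mL brefeldin A to both species 2 hours after stimulation. Your mangabey cells should start fast but quit earlier than the macaque cells. If you leave secretion open for 8 hours, much of their interferon will be washed away with the medium, and you may wrongly conclude they barely respond. Set up their cultures at the station, because the drive could markedly weaken them. Direct evidence for both points is slim, so pilot one draw fresh and transported, blocking at 2, 4 and 8 hours.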